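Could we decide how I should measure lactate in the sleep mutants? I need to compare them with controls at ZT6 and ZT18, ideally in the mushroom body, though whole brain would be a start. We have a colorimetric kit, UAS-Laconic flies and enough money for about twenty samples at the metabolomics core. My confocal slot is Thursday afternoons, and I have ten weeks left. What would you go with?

I'd use Laconic imaging in the mushroom body, with the core as an independent check. Only the sensor gives you that regional resolution.

Entrain flies for at least five days in two incubators on opposite light cycles, so ZT6 and ZT18 both fall on Thursday. Keep ZT18 flies dark until dissection, alternate groups, and stay within an hour of the target time. Aim for 10 to 12 brains per group over four sessions, reading mTFP/Venus, which rises with lactate, separately for each lobe.

You can dissect each brain just before imaging it live, but fixing frees up your slot, and relative differences can survive it. Dissect that morning in PBS, fix immediately in ice-cold 4% PFA for an identical 30 to 45 minutes, then rinse and mount. Fixation may shrink the signal, so pilot it on brains given 0 or 40 mM lactate beforehand. If they don't separate clearly, image live, finishing a few with 20 mM lactate to confirm the sensor responds.

Start crosses now with a driver such as OK107. Allow four weeks for crosses and entrainment, one for a pilot and four for data, leaving one spare. If getting both transgenes into a recessive mutant background will take more than two generations, make the core your main experiment.

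For the core, send five replicates of each of your four groups, snap frozen at the right ZT. Ask how much tissue they need, but expect roughly 30 to 50 heads each. Heads freeze faster than you can dissect brains, though they include eyes and fat body, so a mushroom body change could vanish.

Use the kit on spare heads first, deproteinizing the extracts, to check for a large effect before spending the money.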